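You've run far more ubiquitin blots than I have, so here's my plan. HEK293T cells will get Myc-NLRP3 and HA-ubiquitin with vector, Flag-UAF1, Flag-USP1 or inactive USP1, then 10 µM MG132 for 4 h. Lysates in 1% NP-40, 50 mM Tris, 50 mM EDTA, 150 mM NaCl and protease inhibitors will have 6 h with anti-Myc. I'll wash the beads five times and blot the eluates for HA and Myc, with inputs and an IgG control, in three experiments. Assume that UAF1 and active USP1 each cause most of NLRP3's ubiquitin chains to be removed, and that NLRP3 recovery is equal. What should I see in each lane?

Let me start with what the HA blot reports. Anti-Myc brings down NLRP3, and chains of varying length turn its ubiquitinated fraction into a smear running upward from roughly 120 kDa. MG132 lets chains accumulate that would otherwise send the protein to the proteasome, so the vector lane should have plenty of signal to lose.

Since NP-40 leaves complexes intact, I do wonder whether some of that HA will belong to binding partners. To hide the drop, though, those partners would need to carry about as much ubiquitin as NLRP3 or more, survive five washes, and keep their chains when NLRP3 loses its own. Overexpressed NLRP3 is readily ubiquitinated and should be by far the most abundant specifically captured protein, so I'd expect partners to add only some residual haze. With most of NLRP3's chains removed, that won't change the pattern.

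Next, the individual constructs. UAF1 has no protease activity itself, but it activates endogenous deubiquitinases, including USP1. Inactive USP1 can't remove chains, and it might tie up some endogenous UAF1, which would make its smear a little stronger.

The inputs should show Myc-NLRP3 and a broadly similar total HA smear across conditions, with the appropriate Flag bands if you probe for them. The IgG lane should have essentially no NLRP3 or HA smear, although antibody chains may appear near 50 and 25 kDa. The Myc blot of the anti-Myc eluates should show an equal main band in all four conditions, and you can normalise each smear to that.

On the HA blot of those eluates, you should see a strong high-molecular-weight smear with vector, a much weaker one with UAF1, a much weaker one with active USP1, and one as strong as vector, or slightly stronger, with inactive USP1.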